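Read hastily, a standard double mutant says that the scaffold protein TKS5 must bind lipids to reach endosomes. In fact, the substitution that stops lipid binding barely affects recruitment. The other one abolishes it, by breaking association with a membrane protein.

Likewise, cells with scarce, truncated DNMT1, a DNA-methylating enzyme, look like clean detectors of demethylating drugs. Yet their silent genes also respond to drugs that leave methylation alone, probably because the damaged enzyme gathers other repressors poorly. Both alterations reach beyond their advertised function.

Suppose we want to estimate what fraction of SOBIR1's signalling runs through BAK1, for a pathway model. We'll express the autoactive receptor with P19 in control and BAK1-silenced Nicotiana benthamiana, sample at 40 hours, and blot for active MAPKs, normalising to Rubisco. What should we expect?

Once again we would remove several things at a stroke and attribute the outcome to one. Signalling corresponds to lipid binding or methylation, and the unnoticed casualty is receptor supply. Expect weaker MAPK activation, and an estimate liable to be too high.

You couldn't guess this from kinase-dead SOBIR1, which builds up, but silencing BAK1 makes SOBIR1 scarcer. Rubisco won't reveal that. So also leave the plants unsilenced and compete with their BAK1, using untagged D416N and C408Y variants beside wild-type BAK1. Adjust the inoculum until receptor amounts agree, then compare MAPK activation and phosphate staining per unit of immunoprecipitated receptor.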